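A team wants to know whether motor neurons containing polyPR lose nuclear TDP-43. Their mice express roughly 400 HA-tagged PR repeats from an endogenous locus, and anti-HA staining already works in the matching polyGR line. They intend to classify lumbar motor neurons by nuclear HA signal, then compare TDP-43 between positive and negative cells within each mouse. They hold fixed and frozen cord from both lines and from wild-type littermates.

Establish polyPR expression in RNA and denatured lysate first, and plan to compare TDP-43 between genotypes.

**Question 1. Why might the proposed classification fail?**

Long polyPR expressed from an endogenous promoter can be invisible in sections even when identically tagged polyGR stains clearly. The familiar nuclear pattern comes from short, overexpressed repeats. Here, neurons called negative could contain polyPR, and those called positive could simply have the highest background. Anti-PR may fail along with anti-HA, since both need enough accessible epitope in fixed tissue.

**Question 2. How should the team establish expression?**

First, run quantitative RT-PCR with one primer across a shared upstream exon junction and the other in the tag. This avoids the repeat and excludes the wild-type allele. Calculate 2^(−ΔΔCt), normalizing to a housekeeping gene and then to the polyGR line.

Next comes the decisive protein test. Homogenize unfixed cord in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Assay the supernatant with a sensitive sandwich immunoassay for each repeat. Wild type defines background, and the opposite line checks specificity. Different antibody pairs cannot rank abundance without calibration. If the PR assay is negative, check its sensitivity and the integrity of the repeat.

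**Question 3. What can they then learn about TDP-43?**

They should pilot both stains, because the expectation of failure rests on narrow evidence. PolyGR cord controls for anti-HA, and tissue with known polyPR aggregates ideally controls for anti-PR. Cells can be classified only if signal exceeds wild type.

If lysate is positive and sections are blank, they should report expression with unknown localization and show the images beside both assays. They can then measure nuclear TDP-43 in ChAT-positive neurons across genotypes, using mice as replicates. This tests the effect of the allele, but leaves open which neurons contain polyPR.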